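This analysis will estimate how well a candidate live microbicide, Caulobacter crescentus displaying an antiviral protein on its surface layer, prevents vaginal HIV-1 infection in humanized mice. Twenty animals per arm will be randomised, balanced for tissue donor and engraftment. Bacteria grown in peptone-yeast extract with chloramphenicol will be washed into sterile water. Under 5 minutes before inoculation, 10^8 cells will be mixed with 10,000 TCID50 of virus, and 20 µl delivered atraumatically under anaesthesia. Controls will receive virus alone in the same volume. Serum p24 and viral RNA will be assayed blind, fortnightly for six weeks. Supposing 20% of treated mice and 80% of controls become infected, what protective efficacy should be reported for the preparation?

Let's put the counts on the board: four of twenty treated mice are infected, against sixteen of twenty controls. Before turning that into efficacy, we should ask what else differs between the arms.

The carrier is one difference. A dose of 10^8 bacteria could trap virions, or could irritate the mucosa and make infection easier. Either might contribute, and we cannot separate them from the displayed protein without a non-displaying strain. But we are asked about the preparation, and the carrier is part of it. Trapping would count towards its protection, and irritation would count against it. Even a large carrier effect would change our explanation while leaving the net estimate intact.

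Next we have the vehicle. Washing should dilute the chloramphenicol and growth medium to negligible levels, but the water makes the treated inoculum hypotonic. Could that destroy the virus? On a simple single-hit model, going from 80% to 20% infection takes about a sevenfold drop in effective dose. Virions are much less osmotically fragile than cells, the virus stock supplies salts and protein, and contact before dosing is under five minutes. A loss of that size is unlikely, although making up the control volume with the same water would be tidy.

Finally, brief premixing gives the bacteria good access to the virus. It resembles product being present at exposure, but tells us nothing about protection hours after application, so we should state the timing with the result.

We can therefore report a protective efficacy of 75%, calculated as 1 − (0.20/0.80), with an approximate 95% confidence interval of 38–90% and an absolute risk reduction of 60 percentage points. This applies to the whole preparation, mixed with virus just before a single vaginal challenge, compared with virus alone over six weeks in humanized mice. We should not assign that figure to the displayed protein by itself.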